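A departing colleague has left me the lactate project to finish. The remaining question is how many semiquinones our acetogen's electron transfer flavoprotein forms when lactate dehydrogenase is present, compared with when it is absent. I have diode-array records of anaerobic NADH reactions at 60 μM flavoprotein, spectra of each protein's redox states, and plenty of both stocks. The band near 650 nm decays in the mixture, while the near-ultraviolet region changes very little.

A quiet 377 nm signal cannot settle this. Fitting handles the offsets from NADH consumption and hydroquinone formation, but my references omit any change caused by binding. The dehydrogenase might produce more radicals that each absorb less. With only one protein pair as precedent, I should measure both effects.

First comes the optical test. I'll add dithionite anaerobically until 377 nm peaks, then mix that semiquinone with dehydrogenase in the stopped flow, adding no extra reductant. A prompt deficit against the dilution-corrected component spectra points to binding, as long as the partner is not reduced and electron paramagnetic resonance (EPR) finds the spins intact.

The decisive job is counting. I'll freeze paired endpoints with and without dehydrogenase, resting protein, and 5–80 μM semiquinone standards, checked against an independent spin standard if conversion is incomplete. Double integrals at the same nonsaturating EPR settings will supply my reported yields.

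As a cross-check, radical should equal 2 × fractional 650 nm decay × 60 μM, provided every protein forms the charge-transfer complex and each decay gives two semiquinones. Electrons passing to the dehydrogenase would change that balance.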